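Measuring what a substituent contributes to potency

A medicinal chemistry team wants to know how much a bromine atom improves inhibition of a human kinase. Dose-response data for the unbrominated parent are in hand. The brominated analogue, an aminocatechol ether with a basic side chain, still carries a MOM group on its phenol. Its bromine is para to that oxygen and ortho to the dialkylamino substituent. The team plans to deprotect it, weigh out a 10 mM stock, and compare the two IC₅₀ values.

The potency ratio is meaningful only if the bromine survives deprotection. With this substitution pattern, routine methanolic HCl can produce some chloro analogue and some of the unbrominated parent itself. The assay would then credit bromine with the activity of a mixture.

Make the sample with HBr, which is thought to let any bromine that leaves return to the ring. Start from the free base at about 0.1 M in dry methanol, with no electron-rich scavenger. At −60 °C, add acetyl bromide dropwise (0.30 mL per mmol). Follow 30 minutes of cold stirring with about 12 hours at ambient temperature. When the precursor is consumed, evaporation under vacuum gives the hydrobromide directly.

Experience with these conditions is sparse, so rehearse on a small portion. Before any assay, use LC-MS to look for the parent, 78 units below the product's ⁷⁹Br ion, and the chloride, a 3:1 pair 44 units below.

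Finally, determine the number of HBr units, n, by elemental analysis, since the aniline may also be protonated. Prepare the stock using the free-base molar mass plus 80.91n g/mol.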